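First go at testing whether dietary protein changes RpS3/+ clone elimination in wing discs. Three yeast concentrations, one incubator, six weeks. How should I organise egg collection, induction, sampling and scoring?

I'd run three independent, staggered blocks, each containing all three diets, with vials as replicates. Use week one for a pilot, weeks two to four for the blocks, and the rest for imaging and repeats. The main trap is that low yeast slows development, so equal ages aren't equal stages.

1. Prepare the food. Try 25, 50 and 100 g/l yeast, keeping everything else constant, and record time to pupariation on each in the pilot. Yeast also supplies lipids and vitamins, so confirm any effect later with casein supplementation.

2. Collect eggs for four hours on juice plates at 25°C, discarding the first hour's lay. Transfer 30 newly hatched larvae per vial, with three vials per diet, genotype and time point. Rotate shelf positions.

3. Include neutral clones on every diet to separate competition from changes in induction and growth. Check that your system makes RpS3/+ clones in wild-type tissue, since ordinary FRT recombination in a Minute animal gives the reverse.

4. Induce at about 48 to 60 hours after laying. Assuming hs-FLP, start with ten minutes in a 37°C water bath and adjust to get separate clones. For this first attempt, I'd rear everyone on standard food and switch diets just after heat shock, so starting clones are comparable. Feeding from hatching better tests chronic effects, but requires stage-matched induction.

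5. Dissect at 24 and 72 hours after induction, moving the later point forward if larvae are pupariating. Sex larvae first and use one sex throughout, or analyse each separately. Minute clones tend to cover less of the pouch in males, so an uneven sex ratio can mimic a diet effect. Aim for five discs per vial, one per larva. Add a wandering-stage sample for delayed diets.

6. Score blind, using DAPI and cleaved Dcp-1 staining. Make fractional pouch coverage your main measure, with clone number and border versus interior death as support. Keep discs with no clones, since these may represent complete elimination.

Analyse with block and vial included. Your evidence is a diet-dependent change in how Minute coverage falls relative to neutral coverage in the same sex. If border death is unchanged, suspect an effect on growth.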